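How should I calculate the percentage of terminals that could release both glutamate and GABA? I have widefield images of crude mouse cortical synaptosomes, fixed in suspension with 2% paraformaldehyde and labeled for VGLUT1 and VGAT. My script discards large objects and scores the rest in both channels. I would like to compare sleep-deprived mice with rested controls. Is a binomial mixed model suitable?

That model is reasonable, with mouse as a random effect, but your double positives may be two terminals stuck together. Formaldehyde clumps synaptosomes in suspension, even with short, chilled fixation and glycine. Size filters miss doublets, so these images cannot settle the question.

Prepare new samples in cold, amine-free PBS. Fix for 10 minutes with 2–2.5 mM EGS, ethylene glycol bis(succinimidyl succinate), from a fresh stock in dry DMSO. Quench in 50 mM glycine, pH 7.0, for 30 minutes at 4°C. Give the suspension an hour on polylysine glass, whose positive charge holds the negative particles without spinning, then permeabilize and stain there. Plate sparsely and revalidate your antibodies.

EGS adds no visible clumping, although that evidence is qualitative, so compare sizes with equally loaded unfixed material.

Synaptosomes also aggregate before fixation, so work promptly and pellet as little as possible. VGLUT1/VGAT overlap is itself a usual warning of aggregates, which means you need an independent control. Dye two aliquots differently and combine them before processing. Two-color objects reveal aggregation but underestimate it, because same-color doublets go unnoticed.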